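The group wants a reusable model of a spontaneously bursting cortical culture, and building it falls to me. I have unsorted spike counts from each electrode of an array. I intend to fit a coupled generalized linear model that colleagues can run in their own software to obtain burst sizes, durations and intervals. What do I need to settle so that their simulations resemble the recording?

Above all, I must fit and simulate with negative-binomial counts, and ship that sampler and its shape r with the coefficients. A file of coefficients alone invites people to use a standard Poisson simulator, which changes how the model behaves.

The reason is feedback. Each drawn count becomes input to later bins, so its variance matters as well as its mean λ. Mine will be λ + λ²/r, while theirs would be λ. With λ well below r there is little to choose between them, but with λ above r Poisson removes over half the variance. The loss thus falls within bursts, where noise serves to break up sustained firing. My colleagues would see frequent bursts that go on too long. If they responded by refitting under Poisson, they would see very sparse bursting.

First, I'll choose r and hold it fixed, placing it near the per-electrode count that marks the change from quiet to bursting. If the median electrode averages roughly 0.04 spikes per 10 ms bin, 0.2 will do.

Second, I'll fit the couplings and adaptation under that distribution, using a saturating nonlinearity. Exponential versions follow the data one step ahead but mostly fail to burst unaided, whichever distribution is used.

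Third, I'll run the fit on its own spikes and compare burst sizes, durations and intervals with the recording, detecting bursts the same way in each.

Fourth, I'll bundle the parameters, nonlinearity, bin width, sampler and r.

Can I promise that this will work? For this sort of culture, I can rely on it reproducing bursting better than either Poisson alternative. I can't promise a replica, because all three means tend to be a bit low and bursts in close pairs get missed. I'll describe those shortfalls in the documentation and release the bundle with negative-binomial sampling as its default.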